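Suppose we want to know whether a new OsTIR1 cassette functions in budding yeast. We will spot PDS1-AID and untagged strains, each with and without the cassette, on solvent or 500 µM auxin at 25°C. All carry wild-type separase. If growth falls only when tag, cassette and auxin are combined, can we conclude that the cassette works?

Auxin toxicity alone would be excluded by the healthy controls on the same plate.

A subtler issue is that an inducible switch seldom gives a true zero. In plant cells, an uninduced hormone-making gene can leak enough to promote callus growth. Similarly, a securin degron leaves some protein, which probably activates separase but cannot restrain it. Sickness may thus reflect excess separase where a shortage was assumed, reversing the interpretation of a separase mutant.

That may well happen here, but no separase mutant is being classified. Whether activity rises or falls, a defect requiring all three components shows that OsTIR1 acts on the tagged protein in response to auxin. Run the plates as planned and, given that pattern, conclude that the cassette functions.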